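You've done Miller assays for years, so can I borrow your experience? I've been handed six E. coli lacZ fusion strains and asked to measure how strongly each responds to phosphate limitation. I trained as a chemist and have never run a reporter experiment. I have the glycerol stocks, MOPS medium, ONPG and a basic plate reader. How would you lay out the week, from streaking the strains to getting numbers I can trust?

I haven't worked at a bench myself, but I'd use a standard shift into high and low phosphate, with one pilot and three independent runs. Check that your MOPS is phosphate-free, and ask for the lacZ-negative parent and a positive control, such as a phoA fusion.

- On Monday, streak onto LB agar with any required antibiotics, keeping the stocks frozen, and grow at 37 °C. Prepare Z buffer (100 mM sodium phosphate at pH 7, 10 mM KCl, 1 mM magnesium sulfate), adding 50 mM mercaptoethanol on each assay day.
- On Tuesday, start single colonies overnight in MOPS with 0.4% glucose, 2 mM phosphate and any required supplements.
- On Wednesday, run the pilot. Dilute 1:100, shake until OD600 reaches 0.3, wash twice without phosphate, and resuspend at OD 0.05 in 2 mM or 0.05 mM phosphate. Assay hourly, and start fresh overnights from three colonies per strain.
- On Thursday, run all three replicates. Harvest high-phosphate cultures near OD 0.4, and limited ones about two hours after growth slows, guided by the pilot.
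- On Friday, repeat from fresh overnights, leaving the third run for next week.

For the assay, record OD600, then vortex 100 µL culture with 900 µL Z buffer, 50 µL chloroform and 25 µL 0.1% SDS in polypropylene tubes. Transfer 150 µL to a plate, avoiding the chloroform, which attacks polystyrene. Add 30 µL fresh ONPG at 4 mg/mL and read A420 every minute for an hour at 28 °C.

Divide the linear slope by OD600 and the culture volume in the well, then subtract the parent's value. Report both activities and the fold induction, with standard deviations across runs. Dilute any lysate that yellows within a couple of minutes.

Stray phosphate is the classic trap, so use plastic or acid-washed flasks and never wash cells in PBS. If the positive control stays flat, suspect that first.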